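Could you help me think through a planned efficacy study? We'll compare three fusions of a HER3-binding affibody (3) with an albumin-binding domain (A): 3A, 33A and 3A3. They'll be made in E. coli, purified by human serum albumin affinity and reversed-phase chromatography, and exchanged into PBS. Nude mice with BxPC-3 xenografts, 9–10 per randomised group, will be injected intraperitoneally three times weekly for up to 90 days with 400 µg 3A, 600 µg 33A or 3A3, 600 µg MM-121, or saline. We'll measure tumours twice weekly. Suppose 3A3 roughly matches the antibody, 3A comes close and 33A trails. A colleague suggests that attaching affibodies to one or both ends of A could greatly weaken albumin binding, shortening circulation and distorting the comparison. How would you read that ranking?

Your purification already bears on your colleague's concern, because each construct has to bind albumin to be recovered from the affinity column. That does not prove equal affinities, but they need not be equal. These domains normally bind both human and mouse albumin tightly, and plasma albumin is roughly 500 µM. Even if fusion weakened binding from nanomolar to 1 µM, about 99.8% would still be bound. The ranking also runs against the suggestion, since 3A3, with both ends of A occupied, performs best.

The three fusion doses are roughly equimolar, and 33A and 3A3 contain the same domains at the same dose, so their difference points to arrangement. Tandem affibodies may engage HER3 less favourably, although tumour sizes alone cannot establish the mechanism.

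I would take the ranking as a real difference between formats at these doses. 3A3 is the lead, with efficacy comparable to MM-121 in this model. 3A is a close, simpler alternative that 9–10 mice per group may not separate from it, and 33A is the weakest design.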